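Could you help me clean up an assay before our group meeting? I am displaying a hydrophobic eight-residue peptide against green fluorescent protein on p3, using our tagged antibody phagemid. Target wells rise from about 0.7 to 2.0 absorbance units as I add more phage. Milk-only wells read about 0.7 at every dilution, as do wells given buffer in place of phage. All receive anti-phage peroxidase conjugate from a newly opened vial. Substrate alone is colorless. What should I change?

Background caused by a displayed fusion requires phage in the well and should vary with the amount added. Hydrophobic peptides on long, tagged antibody linkers can produce that kind of signal even when control clones are clean. In that event, the peptide should be reassayed on about three alanines before being judged.

Your buffer wells already show the full background, and adding phage to milk contributes nothing further. The peptide-linker combination is therefore not its source. Keep your construct and troubleshoot detection in the usual way.

1. Check the new conjugate's recommended dilution, then titrate it on blocked wells without phage and on target wells with a fixed phage dose. Choose the dilution that best separates them.
2. Include blocked wells without conjugate to check for peroxidase activity from the milk.
3. If the blank stays high, wash more thoroughly and try fresh blocker, another blocker or another conjugate lot.
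4. Repeat the phage titration with a peptide-free control.

A rising target curve above low, flat controls will support selective binding.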